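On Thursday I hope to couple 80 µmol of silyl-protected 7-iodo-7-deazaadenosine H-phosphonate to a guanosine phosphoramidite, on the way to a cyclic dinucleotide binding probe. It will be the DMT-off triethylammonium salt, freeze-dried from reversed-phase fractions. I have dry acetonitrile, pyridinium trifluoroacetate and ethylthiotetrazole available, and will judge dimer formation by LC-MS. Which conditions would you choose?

Treat the salt with dichloroacetic acid and pyridine first, even though it is DMT-off. Straight from the freeze-dryer it dissolves poorly in acetonitrile, and neither of your activators will make it couple well. Once treated, it dissolves better and gives serviceable coupling without either.

Stir it for 10 minutes in 0.96 mL of dichloromethane with 0.80 mmol of water and about 0.72 mmol of the acid (6% in dichloromethane). Add about 1.44 mmol of pyridine, evaporate, and co-evaporate three times from dry acetonitrile. Redissolve without washing, then add your amidite alone.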